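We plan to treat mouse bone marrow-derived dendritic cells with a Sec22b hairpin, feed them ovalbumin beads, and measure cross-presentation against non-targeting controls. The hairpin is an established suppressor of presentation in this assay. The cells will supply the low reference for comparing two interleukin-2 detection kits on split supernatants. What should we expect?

Depleting a protein that serves several pathways can disable more than the intended one. That misleads when the entire effect is then assigned to one pathway. Sec22b shRNA is a case in point, because it can nearly remove IRAP/syntaxin 6 storage endosomes while ER and lysosomes look normal. Since IRAP loss alone accelerates phagosome maturation and impairs cross-presentation, anyone claiming a role for ER delivery should measure both markers against Sec22b per cell.

Your cells may well lose those endosomes, but you are comparing kits on the same liquid. The reason it contains less interleukin-2 cannot change which kit measures it better. Expect lower readings from the knockdown cultures with both kits, provided the concentrations lie within their ranges. Split each supernatant, run each kit's standard curve, and compare agreement and precision as planned.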